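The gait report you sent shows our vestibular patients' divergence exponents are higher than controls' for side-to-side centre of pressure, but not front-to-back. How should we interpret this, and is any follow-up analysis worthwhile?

The most likely interpretation is that your patients control side-to-side balance less well, with small stride-to-stride deviations growing faster in that direction. This fits vestibular loss. Lateral balance in walking relies heavily on sensory feedback to guide foot placement, whereas front-to-back motion gets more help from passive mechanics and, on a treadmill, is constrained by the belt. The exponent does not by itself establish an individual's fall risk, and centre of pressure reflects corrective actions as well as the instability prompting them.

Some follow-up is worthwhile, and I'd start by testing the group by direction interaction in a mixed model. A significant result in one direction and not the other does not show that the two differ. Look at both effect sizes and confidence intervals, since a wide front-to-back interval would leave that result inconclusive.

Next, check walking speed, because patients often walk more slowly and speed affects these exponents. Include it as a covariate along with age, or compare a speed-matched subset. Confirm that stride counts and processing settings were the same in both groups, and repeat the analysis without anyone who held the handrails. It is also worth plotting individual values and divergence curves, to see whether a few patients or poor fits drive the result.

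Extend those curves until they level off. In healthy treadmill walking, the rapid rise can last about two strides side-to-side and longer front-to-back, so a fixed step or stride window may capture different parts of each. Patients may differ, but if your window cuts the rise short, see whether both results survive refitting between 10% and 90% of each curve's rise from starting value to maximum, provided a long, slow climb doesn't dominate it.

If the difference holds, calculate step width and its variability from the existing recordings. Wider steps suggest compensation, while more variable ones could reflect either less precise foot placement or more frequent corrections. Then relate the lateral exponent to one or two measures chosen in advance, such as video head impulse gain or the Functional Gait Assessment. If it disappears after adjusting for speed, report both results, as slowing down may itself be a response to the disorder.

I'd only collect new data if those checks leave doubt. The most useful addition would be a trial at a common speed with a trunk accelerometer, which measures body motion more directly.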